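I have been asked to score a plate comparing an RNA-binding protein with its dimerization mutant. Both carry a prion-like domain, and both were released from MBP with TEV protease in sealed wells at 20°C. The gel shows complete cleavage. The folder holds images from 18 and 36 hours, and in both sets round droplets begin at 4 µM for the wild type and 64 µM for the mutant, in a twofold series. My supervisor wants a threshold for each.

The images were taken at 18 and 36 hours, and the boundary did not move between them. I would distrust clear wells at one or two hours, because a weakly interacting prion-like protein can stay clear for 10–12 hours after full cleavage and still condense. These sealed samples have outlasted that delay, so I can score them as usual. Using the 36-hour set for both, I will report apparent thresholds of 2–4 µM for the wild type and 32–64 µM for the mutant, along with the time, temperature and buffer.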